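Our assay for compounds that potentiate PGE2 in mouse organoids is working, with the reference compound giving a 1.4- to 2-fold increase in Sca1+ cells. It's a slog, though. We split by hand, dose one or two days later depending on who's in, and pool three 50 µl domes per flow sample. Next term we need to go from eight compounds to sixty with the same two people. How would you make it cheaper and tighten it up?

I'd move to 96-well plates and fix the dosing time, which is probably your main avoidable source of variation.

1. Seed one batch of strained fragments at about 100 to 200 per 10 µl dome, using a repeater pipette. That cuts Matrigel per sample fifteenfold.
2. Always dose at 24 hours from premade compound plates, with PGE2 at roughly 30% of its maximal response. YAP activity fades after about three days, so late dosing can miss compounds that sustain it, even while PGE2 alone still works.
3. Dissociate, stain and acquire in plates, aiming for 3,000 live cells per well.
4. Screen one concentration in duplicate on two passages, with six PGE2-only and six reference wells per plate.
5. Retest hits as dose responses, with and without PGE2.

Pilot your existing eight first, because a 1.4-fold window is narrow, and check whether your weaker runs were dosed later. If counts are low, pool two wells. Without a plate sampler, consider Sca1 imaging.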